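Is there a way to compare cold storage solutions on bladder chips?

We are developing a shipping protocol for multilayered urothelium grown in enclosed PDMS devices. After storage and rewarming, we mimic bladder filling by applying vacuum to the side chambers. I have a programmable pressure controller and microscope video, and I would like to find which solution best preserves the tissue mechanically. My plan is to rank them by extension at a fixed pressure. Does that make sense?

Best answer: Extension will probably tie, because the elastomer carries most of the load. A soft lining can still make the device spring back noticeably slower.

Before storage and after rewarming, abruptly release a settled 10% stretch. Fit the filmed strain, after any immediate drop, to ε_rest + A·exp(−t/τ_c). Then remove the cells and repeat with identical pneumatics. Favor the solution that best preserves the retardation time τ_c above that empty-chip value.

Findings vary even for gut chips, so first establish that fresh urothelium produces a reproducible delay that disappears on stripping.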